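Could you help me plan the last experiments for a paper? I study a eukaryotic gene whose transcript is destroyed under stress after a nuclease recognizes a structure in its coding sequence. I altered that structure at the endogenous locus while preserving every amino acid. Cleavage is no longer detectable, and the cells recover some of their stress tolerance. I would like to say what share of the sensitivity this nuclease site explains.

Hold off on assigning a share. Preserving the protein does not prevent an edit from introducing a 3′ splice site, and the resulting spliceosome-mediated decay can mask part of the rescue despite a complete cleavage block.

1. Look around your changes for a newly formed pyrimidine-adenine-guanine triplet downstream of a possible 5′ splice site and branch point. Cryptic sites count, so an intronless annotation does not settle it.

2. Make an independent allele lacking a few codons of the structure. It must stay in frame, resist cleavage and encode a working protein.

3. Knock out the 5′ site in all three backgrounds. If this lifts your present mutant to the deletion's level but scarcely helps the wild type, added splicing is the likely explanation.

4. Sequence RT-PCR products spanning that site, your edit and any native acceptors.

5. Quantify growth at several stress levels, sampling RNA early and late, and base your figure on an allele free of new junctions.

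Nobody knows how common this is. If the alleles agree and no junction appears, your existing mutant will do.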